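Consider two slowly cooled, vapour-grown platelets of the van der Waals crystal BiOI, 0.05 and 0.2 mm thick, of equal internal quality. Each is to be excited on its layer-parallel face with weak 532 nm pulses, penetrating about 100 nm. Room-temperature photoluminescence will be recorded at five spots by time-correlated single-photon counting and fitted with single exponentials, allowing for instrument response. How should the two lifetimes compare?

Photon counting reports how quickly the emitting population disappears, whether by recombination inside the crystal or by loss at a surface. With excitation confined to about 100 nm, surface traps could in principle set the decay. However, the layer-parallel face of BiOI ends at a van der Waals gap on a closed iodine sheet, so it has few dangling bonds. Steps or adsorbates may add some loss, but similarly grown faces should share it. Producing a difference would require one face to be appreciably damaged, which nothing here suggests, and patchy damage would show among the five spots.

Thickness could matter if carriers reached the back face. Even a generous cross-layer diffusivity of 1 cm²/s and a lifetime of a few nanoseconds give a diffusion length of roughly 0.5 µm, a hundredth of the thinner platelet. Reabsorption and re-emission could lengthen the decay in the thicker crystal, but this requires efficient luminescence, and BiOI emits weakly at room temperature.

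The two lifetimes should therefore be the same within spot-to-spot scatter, with no fourfold scaling, because both platelets are effectively infinitely thick to the excited carriers. Agreement would not itself prove a purely bulk lifetime, since a shared surface contribution would also give equal values.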